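To measure how efficiently frog larvae turn yolk into tissue, researchers weigh animals that have been given no food. Larvae in apparently clean water can nevertheless fill their guts, possibly with microbes or debris, so yolk may get credit for other nourishment. In general, leaving an input out does not establish its absence.

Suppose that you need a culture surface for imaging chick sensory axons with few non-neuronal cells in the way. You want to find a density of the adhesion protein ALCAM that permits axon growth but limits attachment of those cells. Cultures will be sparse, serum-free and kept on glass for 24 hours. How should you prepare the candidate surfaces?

This job also depends on rationing something obtainable elsewhere, and rationing achieves little while another source remains. Reducing ALCAM is like withholding food, with cell-derived material in place of debris. Attachment could stay high at every coating concentration, and you would wrongly decide that density offers no control. Unlike swallowed debris, this supply apparently comes from the specimens, so cleaner medium is unlikely to help.

Glass can support both attachment and axons under these conditions, probably through shed proteins. Control the background as well as the ligand:

1. Check growth on bare glass, since laboratories report differing results.
2. Obtain 5 nm gold-dot arrays spaced from 30 to 140 nm, and passivate between dots with polyethylene glycol (PEG).
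3. Add a thiol-nitrilotriacetic acid linker, load with nickel, and bind ALCAM, His-tagged at its membrane-proximal end, at 1 µg/mL overnight at 4°C. Wash five times.
4. Verify that PEG-only glass stays essentially cell-free, then score axons and non-neuronal attachment separately at each spacing.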